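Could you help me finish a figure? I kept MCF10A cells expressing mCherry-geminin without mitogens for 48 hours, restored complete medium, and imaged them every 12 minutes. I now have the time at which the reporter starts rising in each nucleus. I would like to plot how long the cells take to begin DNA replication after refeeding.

Plotting those times as replication starts would place entry about an hour too early. The rise marks APC/C-Cdh1 inactivation. This roughly coincides with replication in cycling cells, but in the first cycle after starvation, detectable EdU incorporation comes later.

Plot onset time + d − refeeding time, stating that d is provisionally one hour. Evidence for that value is limited, so check it. Pulse filmed cells with EdU for 10–15 minutes, fix immediately, and bin them by time since onset. Set d where median EdU rises and stays above G1 background.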